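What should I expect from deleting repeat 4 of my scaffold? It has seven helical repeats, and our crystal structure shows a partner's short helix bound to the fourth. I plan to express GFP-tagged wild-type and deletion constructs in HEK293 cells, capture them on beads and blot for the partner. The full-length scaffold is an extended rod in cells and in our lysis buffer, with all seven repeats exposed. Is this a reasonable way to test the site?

Go ahead with the deletion, and expect binding to fall, or to change little if other repeats also bind.

Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant. In a protein that folds shut, deleting one site can uncover others and raise recovery above wild-type. Your repeats are already exposed, so the deletion removes one term and has nothing to uncover. Wild-type is a fair baseline.

1. Use the structure to choose deletion boundaries that leave the neighbouring repeats intact, and check that the construct is soluble and of the expected size.

2. Make a partner control by deleting its motif or changing the most buried hydrophobic residues to alanine. This should prevent binding to any repeat that recognises the motif.

3. Run wild-type, the deletion and GFP alone side by side in at least three independent experiments. Divide the partner signal by captured bait, and avoid fold changes if the reference is close to the GFP background.

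4. If substantial binding remains, model the motif against each repeat separately with AlphaFold Multimer. Include repeat 4 and a known non-binder, and trust the screen only if they separate. Favour candidates with low interchain predicted aligned error and agreement among the five top models.

5. Test those candidates as short fragments in pulldowns, alongside repeat 4 and a predicted non-binder. A positive fragment spanning several repeats identifies only a region, and one carrying a dimerisation domain may bring down endogenous scaffold.

Then read the blot in the ordinary way. A fall to background supports repeat 4 as the only substantial site. Remaining binding that needs the motif, together with another fragment that binds alone, points to additional sites and is fully compatible with your crystal structure.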